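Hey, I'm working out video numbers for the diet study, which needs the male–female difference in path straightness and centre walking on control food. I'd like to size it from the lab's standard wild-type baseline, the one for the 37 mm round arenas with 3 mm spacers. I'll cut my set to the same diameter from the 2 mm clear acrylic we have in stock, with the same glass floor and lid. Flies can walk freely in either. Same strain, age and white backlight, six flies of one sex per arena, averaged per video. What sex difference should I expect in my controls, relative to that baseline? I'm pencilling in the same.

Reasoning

Borrowing the baseline assumes that the sex difference belongs to the flies and carries over between arenas. Strain, age, lighting, diameter and glass surfaces all match, so they give little reason to expect a shift. Averaging per video also properly handles the dependence among six interacting flies.

The remaining change is a ceiling lowered from 3 mm to 2 mm. Free walking shows that the flies are not pinned, but does not show that they choose the same paths. For an animal standing roughly a millimetre or more high, the change removes about half the headroom. That can alter contact with the lid, climbing on the wall, flipping onto the ceiling and passing other flies. These behaviours help determine how often a fly turns and whether it leaves the edge, which are the two things being measured.

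A shift shared equally by both sexes would cancel in the difference. However, females are larger, so the same gap is tighter for them, and males interact differently in groups, including chasing and wing displays. Equal shifts are therefore doubtful. If the females' paths change more, the gap between the sexes could shrink, grow or even reverse, depending on which way they move. Controls in the new arenas would look perfectly healthy while this happened.

The cost of being wrong is considerable, because the required sample size scales with the inverse square of the effect. Half the expected difference would need about four times as many videos.

The baseline difference should not be pencilled in for the 2 mm arenas. A height-dependent change is a real risk, although its direction and size cannot be predicted confidently from these details. The best plan is to obtain 3 mm stock matching the standard spacer material and cut the arenas from that. Approximately the baseline difference is then a reasonable expectation, and its between-video variance can be used to size the study.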